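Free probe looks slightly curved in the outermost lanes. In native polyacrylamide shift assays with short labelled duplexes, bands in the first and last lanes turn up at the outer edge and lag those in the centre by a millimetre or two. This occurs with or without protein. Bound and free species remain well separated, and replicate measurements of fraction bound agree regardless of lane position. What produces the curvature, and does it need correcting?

This is ordinary gel smiling, and it needs no correction, since the species are resolved and fraction bound is independent of lane position. The centre of the gel runs slightly warmer than the edges, so DNA migrates faster there. Small field distortions beside the spacers can add to the upturn.

Just draw quantification boxes large enough to include the whole curved band. For a straighter figure, fill the outermost lanes with sample buffer instead of samples and lower the voltage by about a quarter.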